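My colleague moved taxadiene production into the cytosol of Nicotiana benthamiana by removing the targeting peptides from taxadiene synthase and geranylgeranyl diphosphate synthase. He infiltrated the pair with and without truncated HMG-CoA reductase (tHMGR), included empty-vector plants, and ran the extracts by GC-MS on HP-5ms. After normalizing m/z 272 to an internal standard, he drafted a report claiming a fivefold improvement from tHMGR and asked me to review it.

Repeat the tHMGR infiltration with taxadiene synthase left out and everything else unchanged. A real benefit is plausible for a cytosolic synthase, but moving the enzyme does not remove the host's response. HMGR, especially when truncated, raises an endogenous compound that appears about 0.1 minute ahead of taxadiene on HP-5ms and also gives m/z 272, 257, 122 and 107. It could account for some or all of the claimed improvement. Normalization cannot correct that, and empty-vector plants lack the treatment responsible.

Collect m/z 30–300 scans of the new control and the three original groups. Trace 218, 203, 175 and 147, which mark the endogenous compound, and compare the front of the peak with the control and a taxadiene reference.

If both are present, modify the temperature program or column until a mixture of the synthase-free control and the extract without tHMGR resolves. Claim only growth in the separated peak that matches taxadiene's spectrum and disappears without the synthase. Otherwise, an unresolved peak should be reported as undetermined. Subtracting the control would assume equal background in both treatments.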